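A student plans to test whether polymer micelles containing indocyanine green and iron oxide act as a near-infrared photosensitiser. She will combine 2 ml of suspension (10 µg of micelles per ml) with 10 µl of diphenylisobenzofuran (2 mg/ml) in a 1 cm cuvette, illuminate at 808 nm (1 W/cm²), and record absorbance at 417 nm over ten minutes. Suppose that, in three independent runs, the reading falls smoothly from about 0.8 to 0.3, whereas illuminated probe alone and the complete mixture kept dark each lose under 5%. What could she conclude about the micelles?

I first want to know what supplies the starting absorbance. She adds 20 µg of diphenylisobenzofuran to about 2 ml, giving roughly 37 µM. With an extinction coefficient of roughly 20,000 per molar per centimetre, the probe accounts for essentially all of the 0.8.

Indocyanine green does bleach under an 808 nm laser, and neither control would reveal that, so could the micelles' own fading explain the drop? It would have to remove 0.5 absorbance units at 417 nm, where the dye absorbs weakly. Even if the entire 10 µg/ml were dye, that would be only about 13 µM, contributing roughly 0.1 or a little more. Since the dye is only a fraction of the micelle mass, I expect hundredths at most, and the iron oxide background should stay constant. That is far too little.

I also wonder about heating, since the illuminated micelles will absorb light that the probe alone does not. But this dilute, 2 ml sample should warm by only a few degrees, and I can't see that turning a dark loss of under 5% into a loss of about 60%. The stable dark mixture also argues against settling, room-light bleaching or a dark reaction with iron oxide, while the illuminated probe control excludes appreciable direct bleaching by the laser.

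I think she could reasonably conclude that the micelles act as a near-infrared photosensitiser under these conditions, consuming roughly 60% of the probe in ten minutes through a reaction that needs both micelles and light. Singlet oxygen generated by indocyanine green is the likeliest cause. The probe also responds to some radicals, so naming the species definitively would take a selective test, but her conclusion about photosensitisation stands without one.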